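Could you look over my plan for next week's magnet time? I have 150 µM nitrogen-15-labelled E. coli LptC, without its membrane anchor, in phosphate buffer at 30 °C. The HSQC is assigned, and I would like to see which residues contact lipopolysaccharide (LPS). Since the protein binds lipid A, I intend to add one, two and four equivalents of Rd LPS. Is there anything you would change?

Yes, swap the Rd for purified smooth LPS. Rough forms can appear inactive even in detergent, whereas the O-antigen improves dispersal and so helps lipid A reach your protein. Dose by mass in matching detergent-free buffer, beginning at 0.1 mg/mL. Compare intensities with your starting HSQC each time, because some proteins lose whole-domain signals at 0.2–0.5 mg/mL, probably to micelle binding. If yours remain steady, go to around 0.8 mg/mL and expect modest shifts without saturation. Evidence covers just one laboratory-purified serotype, so verify that the affected residues form a patch.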